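Would you believe that a cell had moved because its nucleus had? In worm embryos, certain gut cells rotate around the gut cavity, but mutant nuclei can reach the expected spots with no rotation at all. Only membrane labelling exposes this. A sign that usually accompanies success may need much less than success does, which brings me to your plan.

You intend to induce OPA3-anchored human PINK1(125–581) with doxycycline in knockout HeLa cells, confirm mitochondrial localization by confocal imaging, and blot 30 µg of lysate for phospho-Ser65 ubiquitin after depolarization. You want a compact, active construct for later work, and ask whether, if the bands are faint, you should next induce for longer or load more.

Either move trusts the image as one might trust those nuclei. You could end up chasing a detection problem when the kinase is off. A membrane label helps with the worm, but you will need different constructs.

An anchor can give plenty of PINK1 with no detectable ubiquitin or Parkin phosphorylation, probably by sidestepping the TOM import complex. Your truncation also cuts into a predicted helix, residues 111–135, that packs against the C-terminal extension and is required for activation.

So restore everything from Ile111, and make both anchored and HSP60-presequence versions. The anchored one merits testing because the literature is divided, with some fusions recruiting Parkin. Match their expression, include wild type and inactive D384A, and compare vehicle with three hours of 10 µM CCCP, confirming OPA1 cleavage. If the HSP60 version gives phospho-ubiquitin and the anchored one doesn't, take the HSP60 version forward.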